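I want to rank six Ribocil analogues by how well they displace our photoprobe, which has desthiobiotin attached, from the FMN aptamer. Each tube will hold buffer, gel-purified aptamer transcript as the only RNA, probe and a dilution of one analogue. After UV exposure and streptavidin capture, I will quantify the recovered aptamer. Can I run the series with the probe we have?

I should think about when a preinstalled tag causes trouble. In total *E. coli* RNA, this kind of probe can collect substantial unrelated RNA while target competition looks perfectly healthy. That matters when I am judging selectivity or searching sequencing data for targets, and for those jobs I would crosslink an alkyne probe and click afterwards.

My tubes contain one RNA, though. There are no unrelated transcripts to collect, and no sequencing reads for the target to get lost among. Whatever explains the trouble in mixtures, I am only asking how much aptamer capture each analogue can prevent. Any capture that cannot be competed will appear as the floor of the curve. Switching probes would add a reaction and handling losses without helping the ranking.

I will hold probe, RNA and irradiation constant, and include a no-competitor tube, a no-probe blank and saturating Ribocil to define the range. Then I will fit each displacement curve and rank the midpoints. I am going ahead with the existing probe.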